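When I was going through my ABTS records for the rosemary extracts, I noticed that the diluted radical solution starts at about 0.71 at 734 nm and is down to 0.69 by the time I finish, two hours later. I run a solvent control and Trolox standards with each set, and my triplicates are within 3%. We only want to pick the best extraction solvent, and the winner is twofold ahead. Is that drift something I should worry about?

No, that drift is nothing to worry about. A fall from 0.71 to 0.69 is about 3% over two hours, which is ordinary slow decay of the ABTS radical, and both readings sit within the usual working range of 0.70 ± 0.02. Running a solvent control and Trolox standards with each set accounts for nearly all of it, and whatever remains is far too small to produce a twofold difference. With triplicates within 3%, you have no reason to repeat the assays.

Keep calculating inhibition against the control from the same set, and compare the solvents as Trolox equivalents per gram of dry rosemary if you want the greatest recovery. Expressing results per gram of dried extract answers a different question, namely which solvent gives the most concentrated product, and can change the ranking.

For future runs, the same routine will serve you well, along with a few habits:

- Let the diluted radical settle to room temperature, keep it in an amber or foil-wrapped container, and make a fresh dilution if it falls below about 0.68.
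- Keep the interval between mixing and reading the same for every sample, commonly six minutes, because rosemary extracts can keep reacting after Trolox has finished.
- Dilute extracts to give roughly 20 to 80% inhibition, within your standard curve, since a nearly bleached solution understates the strongest samples.

If your triplicates were separate extractions, you can go ahead with the winning solvent now. If they were three readings of one extract, the choice is still very likely right, and you can confirm it by assaying the next couple of batches as you make them.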